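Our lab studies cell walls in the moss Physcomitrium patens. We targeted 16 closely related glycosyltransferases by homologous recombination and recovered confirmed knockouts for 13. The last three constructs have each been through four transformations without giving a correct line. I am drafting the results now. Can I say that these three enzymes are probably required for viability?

Missing knockouts arise either because gene loss kills or because targeting fails, and a faulty construct or difficult locus fails in every transformation. Where relatives cover for each other, lethality is rare, so technical failures may well be the majority.

Report the three as "undetermined". Multiply your failure rate on known dispensable moss genes by 16 to see how many blanks to expect anyway. Then look for verified published knockouts, and delete the unresolved genes conditionally. Claim a requirement only if confirmed gene loss stops growth while uninduced controls continue.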